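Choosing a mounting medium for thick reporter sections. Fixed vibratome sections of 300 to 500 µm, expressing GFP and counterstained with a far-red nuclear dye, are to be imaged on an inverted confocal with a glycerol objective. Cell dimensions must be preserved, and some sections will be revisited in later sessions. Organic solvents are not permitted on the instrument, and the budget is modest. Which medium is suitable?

Use buffered 80 to 85% glycerol. Its refractive index of about 1.45 suits a glycerol objective, it preserves GFP well, and it is inexpensive and does not set. For 10 ml, mix 8.5 ml of glycerol with 1.5 ml of 100 mM Tris at pH 8 to 8.5, since GFP dims in acidic conditions.

Take the sections through 25%, 50% and 70% glycerol for one to two hours each, then leave them overnight in the final medium. Gradual steps limit osmotic shrinkage, but because dimensions matter, measure the same cells in one section before and after equilibration.

Mount in a dish with a number 1.5 glass bottom, or between coverslips with a spacer matching the section thickness. The tissue should lie against the lower glass without being compressed. Check that the objective's working distance covers the section, and set the correction collar at mid-depth.

Glycerol clears only modestly, so dense or myelinated tissue may be dim at 500 µm. Mounting between two coverslips lets you image from both sides. If that is insufficient, there are two good aqueous alternatives:

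- RIMS, made from 40 g of Histodenz in 30 ml of 20 mM phosphate buffer, has an index near 1.46 and generally gives better depth with good GFP storage. It costs more, although each section needs little, and it needs the same size check.
- Sorbitol-based sRIMS, at about 70% w/v, is a cheaper substitute when there are many sections, though it usually clears less effectively than RIMS.

Avoid hardening mountants, which can flatten thick sections, and urea-rich media that cause swelling.

For repeat sessions, seal the mounts and store them flat in the dark at 4 °C, where GFP should last for weeks or longer. Some far-red nuclear dyes, especially TO-PRO-3, bleach or leach out, so a removable silicone seal is useful for restaining. Let the mounts reach room temperature before imaging to prevent focus drift.

If repeated stacks bleach the GFP, adding 1% (w/w) EDTP (Quadrol) as an antifade may help. Its effect in these media and on far-red dyes is uncertain, so first compare spare sections with and without it at the same pH, checking both channels and cell size.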